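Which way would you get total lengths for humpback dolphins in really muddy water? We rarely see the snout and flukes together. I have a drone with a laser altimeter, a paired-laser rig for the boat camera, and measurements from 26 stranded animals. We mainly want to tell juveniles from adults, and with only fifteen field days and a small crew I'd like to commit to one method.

I'd commit to the paired lasers, measure from blowhole to dorsal fin, and convert that to total length using your strandings. Both landmarks clear the water during a breath, and the same photographs give you identity and colour pattern, which help with age class and prevent double counting.

First check that the stranding records include that distance, or let you derive it, and cover both juveniles and adults. The fin's front edge blends into the back, so use the tip if your records allow. Predict each carcass's length from the other 25 to estimate the conversion error, and leave animals within that margin of your local length at maturity unclassified.

Set the beams parallel, usually 10 cm apart, and check them daily on a board at 5, 15 and 30 m. Shoot bursts at 1/1600 s or faster, keeping the dots below the fin and away from eyes. Aim for three to five surfacings per animal, square to the camera with little arch in the back. Measure the first day's pictures that evening to confirm the dots show in sunlight.

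The drone, measuring the same segment, is the better choice if your dolphins rarely allow the boat within about 30 m. If the strandings lack the measurement, classify on the segment itself, using mothers with calves as your adult reference.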